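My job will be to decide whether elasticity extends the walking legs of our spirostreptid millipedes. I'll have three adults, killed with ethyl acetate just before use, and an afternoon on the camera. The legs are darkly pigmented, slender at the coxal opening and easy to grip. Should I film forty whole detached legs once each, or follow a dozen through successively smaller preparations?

With the forty, I'd be trusting a single manipulation to abolish the alternative explanation. Disabled things often keep enough function to give a nearly normal response. I'm reminded of the TAPBPR chaperone mutant that can't bind mature immune proteins but, when overproduced, still brings them to the cell surface, probably by acting on immature ones.

What could my legs keep? They lose the trunk's pressure, but that slender opening may hold their hemolymph in. My forceps would then be the pump, and I'd collect forty convincing films of "elasticity" that was probably hydraulic.

So I'll follow the dozen, since taking a leg off doesn't guarantee taking its pressure away. I'll bend each comparably in saline with the coxa intact, again without it, and finally as one joint between two open half-segments. Slowing from around 0.2 seconds to several, followed by no extension, would make me write "probably pressure generated within the leg". If a joint stays fast, as a stone centipede's does, I'll slit its ventral membrane, leaving the hinge, to test whether that is the spring.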